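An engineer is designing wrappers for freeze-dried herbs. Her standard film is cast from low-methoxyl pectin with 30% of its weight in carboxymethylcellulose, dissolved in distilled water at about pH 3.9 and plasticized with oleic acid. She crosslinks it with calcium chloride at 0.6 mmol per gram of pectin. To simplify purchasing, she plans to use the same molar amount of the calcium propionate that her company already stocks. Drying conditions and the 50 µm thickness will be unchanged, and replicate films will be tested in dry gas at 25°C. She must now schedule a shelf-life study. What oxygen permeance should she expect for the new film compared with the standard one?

Equal moles of the two salts supply equal calcium, so my first thought is that the barrier should be unchanged. Both dissolve readily at this dose, thickness is fixed, and testing in dry gas largely removes differences in water uptake. What remains is whether the anion is really a spectator.

Chloride essentially is, but propionate is a weak base whose acid has a pKa near 4.9. At pH 3.9, a substantial fraction of the pectin and carboxymethylcellulose carboxyl groups are protonated. The recipe adds 1.2 mmol of propionate per gram of pectin, comparable to that pool of acidic protons, and distilled water provides no other buffering. Propionate should therefore raise the pH and create more carboxylates able to bind calcium. The resulting propionic acid is volatile, so some can leave during drying and pull the exchange further. With chloride, the mixture stays more acidic and the counterions remain in the film.

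The same calcium dose could thus give a more completely crosslinked matrix with less residual salt, which should tend to slow oxygen diffusion. Against that, retained propionate or its acid could loosen the packing, and faster gelation could introduce defects. Calcium soap formation with oleic acid seems a smaller risk while the mixture remains acidic. I favor the tighter network, though a dry polysaccharide is already a good barrier and modest structural changes can move its permeance either way.

My expectation is that the propionate film will have lower oxygen permeance than the standard, though results on this swap differ between labs. I am fairly sure the swap changes the crosslinking chemistry, only moderately confident of the direction, and unable to justify a numerical factor. She should measure the two films side by side before fixing the shelf-life schedule, and allow for a longer study if the better barrier is confirmed.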